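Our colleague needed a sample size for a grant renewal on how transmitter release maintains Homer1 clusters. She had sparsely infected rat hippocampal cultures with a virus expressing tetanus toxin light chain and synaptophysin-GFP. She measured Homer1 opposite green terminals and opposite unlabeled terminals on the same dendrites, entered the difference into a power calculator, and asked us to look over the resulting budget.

The effect size needs another look first. The toxin is catalytic, so terminals with no visible GFP can still have lost VAMP2, and a stricter threshold will not exclude them. If a fraction f of her controls is silent, the difference shrinks to about (1 − f) of its true size. Were f one half, she would calculate roughly four times the sample that clean controls require.

She should repeat the pilot, infecting sister cultures on the same day, equally sparsely, with toxin or reporter-only virus. In both, she should measure only synapses with clearly green terminals on GFP-negative cells. Power should come from that contrast, with coverslips as units and preparations as blocks. She should also compare overall activity, which can differ between cultures.

Evidence for hidden silencing is qualitative and from one culture system, so she should stain parallel coverslips for bassoon and uncleaved VAMP2. Excess VAMP2 loss among unlabeled terminals, relative to toxin-free cultures, would reveal it in hers.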